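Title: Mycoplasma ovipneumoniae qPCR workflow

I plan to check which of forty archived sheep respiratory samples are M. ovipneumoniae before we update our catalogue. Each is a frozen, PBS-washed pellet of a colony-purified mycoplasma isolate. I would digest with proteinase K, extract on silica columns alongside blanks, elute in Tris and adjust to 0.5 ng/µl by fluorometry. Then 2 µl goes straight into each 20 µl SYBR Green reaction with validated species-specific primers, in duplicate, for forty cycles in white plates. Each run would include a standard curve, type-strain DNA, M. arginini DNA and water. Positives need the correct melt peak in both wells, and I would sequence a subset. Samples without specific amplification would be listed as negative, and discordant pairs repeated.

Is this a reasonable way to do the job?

Each reaction receives 1 ng of DNA, and with a genome of roughly one megabase, that is about a million copies from a true M. ovipneumoniae isolate. This is comfortably within the working range of SYBR Green qPCR and should cross threshold at roughly cycle 15 to 20. It is far too little DNA to overload the reaction, so further dilution is unnecessary.

False negatives seem unlikely. Washing and silica purification remove most medium components, Tris does not sequester magnesium, and the template makes up only a tenth of the reaction. Fluorometry confirms that extraction recovered DNA, and these cultured pellets contain essentially no sheep tissue to inflate the reading. A separate inhibition control would therefore add little. Validated primers, melt curves and the M. arginini control reasonably cover primer dimers and cross-reaction.

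The weak point is the gap between what a real positive contains and what your rule accepts. Forty cycles can detect around ten copies, roughly a hundred thousand times less than expected. A nanolitre of a neighbouring normalised extract carries about 500 copies, and a trace of M. ovipneumoniae persisting through colony purification could contribute as many. An isolate of another species could then amplify at around cycle 30, with the correct melt peak in both wells. Sequencing that amplicon would confirm the contaminant, and clean blanks would not exclude contamination confined to one tube. Because you are naming isolates, you need to know that the target makes up most of the DNA, and your normalised input and standard curve already provide that information.

I would run the bench work as written, with one change to the calling rule. Require positives to amplify within roughly five cycles of type-strain DNA at the same 1 ng input, and list later specific signals as unresolved, possibly mixed or contaminated. I am fairly confident this will separate the samples cleanly, whereas melt peaks alone risk putting a few wrong names in your catalogue.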